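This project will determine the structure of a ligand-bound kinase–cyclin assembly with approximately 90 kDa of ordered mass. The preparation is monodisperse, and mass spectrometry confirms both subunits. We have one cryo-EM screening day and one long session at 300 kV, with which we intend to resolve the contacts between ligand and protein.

The main risk is preferred orientation, which affects related assemblies and smears maps even when the protein is pure. We will address it during freezing, because tilting restores coverage incompletely and increases effective ice thickness.

Two samples will contain ligand and 0.4 mg/mL complex. One will also contain 200 µM of a 21-residue, lysine-rich additive peptide resembling the cyclin B1 amino terminus. The other will serve as the control, since the size of the benefit and the best dose are unknown.

For each condition, at least 500 movies will undergo live 2D classification and 3D refinement. The deciding measures will be angular distribution and directional resolution, as a single overall resolution can conceal a poorly sampled direction. Only grids with broad coverage and unstreaked density will proceed to the long session, budgeted at tens of thousands of movies.

If neither condition passes, we will consider trimming flexible domains before trying detergent or tilt. Unassigned density, particularly in substrate-binding grooves, will be assessed as possible additive before modelling.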